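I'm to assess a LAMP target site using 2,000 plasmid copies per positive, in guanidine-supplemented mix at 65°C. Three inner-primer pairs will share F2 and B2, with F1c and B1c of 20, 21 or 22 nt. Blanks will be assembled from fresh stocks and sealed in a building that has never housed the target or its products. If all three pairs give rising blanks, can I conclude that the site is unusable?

Carryover would be most people's first thought, but blanks sealed in that building make it very unlikely. What strikes me is that the three trials share an assumption: a stretch that pairs internally needs as many bases as one joining two molecules. It probably needs fewer, because its partner is already attached, and the excess may help primers copy one another.

My F1c and B1c are such stretches, and all three versions are conventional in length. Three failures could be one design choice failing three times. I could say that the site is dirty with long stems, but rejecting it might throw away a good assay.

Under these conditions, background often falls when both stems lose 5′ bases until about 12-17 nt remain. To judge the site, I need rungs at roughly 17, 15-16, 14 and 12 nt, covering Tm 57°C down to 40°C. I'll shorten the two together and skip no rung, because the response is uneven. Each gets replicate positives and blanks for 90 minutes. If any are clean in their worst blank, I'll take the fastest of them, and otherwise I'll move to another site.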